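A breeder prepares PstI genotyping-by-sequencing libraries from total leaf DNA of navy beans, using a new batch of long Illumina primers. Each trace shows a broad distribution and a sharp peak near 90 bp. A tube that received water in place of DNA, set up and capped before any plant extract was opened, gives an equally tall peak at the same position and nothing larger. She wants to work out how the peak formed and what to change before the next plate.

The remedy follows from asking which ingredients the product needs.

1. Each sample reaction contains reagents and plant DNA. A short product can form from the oligonucleotides alone, or from primers copying something in that DNA.

2. Either kind amplifies efficiently once formed, and either gives a sharp peak because its length is fixed. Size alone therefore cannot separate them.

3. Total leaf DNA includes multicopy organelle genomes. In bean PstI libraries, mitochondrial DNA can yield a product near 90 bp, probably through partial primer annealing, although that mechanism is inferred. Such a product is suppressed by depleting organelle DNA with Triton X-100 and using two-step PCR with annealing at 72°C.

4. The two origins make different predictions. A mitochondrial product requires mitochondrial template and should be missing from a water reaction. A reagent product should appear there readily.

5. Here the water tube gives the peak at full strength. It was closed before any extract was opened and shows no library distribution, so stray bean DNA is not a credible explanation. The reagents are sufficient to make the product, and the ordinary reading of an oligonucleotide dimer stands. Changing the extraction would leave its source untouched.

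6. The correction therefore belongs in the reaction setup. Check the new primers' identity and dilution, try a lower primer concentration, and assemble the reactions cold with a hot-start polymerase. If the blank still gives the peak, replace the working stocks in case they carry old PCR product.

7. The existing library molecules are much longer than the dimer, so they can be separated by length. Pool the libraries and gel-select about 200 to 500 bp.

8. Selection hides short products whatever their origin. Judge the revised setup on unselected reactions, looking for a quiet blank and a preserved broad distribution in the samples.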